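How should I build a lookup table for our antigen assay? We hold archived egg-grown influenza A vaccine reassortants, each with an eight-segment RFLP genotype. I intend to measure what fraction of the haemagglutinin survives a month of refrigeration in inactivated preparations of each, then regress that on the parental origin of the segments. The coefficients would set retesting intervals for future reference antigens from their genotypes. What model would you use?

Nearly every egg-grown vaccine reassortant carries amino acid differences from its parents, and occasionally a segment that RFLP gives to one parent shows both versions when sequenced. Your regression would fold those effects into its segment coefficients, and future antigens could inherit the wrong retesting intervals.

Fix the predictors first. Sanger sequence all eight segments from the very passage behind each preparation, plus the parental stocks used in the crosses. Record substitutions as additional columns, and check raw traces at the sites separating the parents. Two alleles at several sites mark a mixed sample. Confirm that with a new RNA extraction and a no-template control, and hold confirmed mixtures out of the fit. To recover them, try plaque purification, then sequence and measure several subclones.

Treat subclones of one founder as a group, since they share its mutations. You need independent crosses, whose sequences you also compare, as they often share mutations too.

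Put a segment in the table only if stability follows it across those verified clones. Otherwise, keep setting intervals by testing each antigen.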